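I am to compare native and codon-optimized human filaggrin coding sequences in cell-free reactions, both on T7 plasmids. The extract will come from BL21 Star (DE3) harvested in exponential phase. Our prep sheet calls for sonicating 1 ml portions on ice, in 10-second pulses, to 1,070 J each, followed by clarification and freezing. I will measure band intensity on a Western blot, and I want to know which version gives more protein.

I need enough yield to measure even the weaker construct, so the extract comes first. The sheet omits run-off, as is customary for T7 expression in this strain. But 1,070 J/ml is over-sonication, and at that dose even BL21 Star makes more protein with run-off. Going by strain alone would cost me signal.

If I have to follow the sheet's energy, I will hold the clarified lysate at 37°C for 1 hour, spin it again at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. I can count on an improvement, but not on matching a properly sonicated batch.

The better course is to change the dose. About 540 J/ml without run-off gives the best filaggrin yield in this strain, and it saves the hour. Whichever route I take, both plasmids must go into the same pooled extract, or a difference in preparation could pass for a codon effect.

I will prepare one pool at 540 J/ml, freeze it directly, and reserve run-off for tubes that get the higher dose.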